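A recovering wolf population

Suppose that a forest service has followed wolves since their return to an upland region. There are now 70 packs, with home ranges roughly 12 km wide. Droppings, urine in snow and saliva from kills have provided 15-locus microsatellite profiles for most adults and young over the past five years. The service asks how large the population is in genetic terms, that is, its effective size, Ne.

The usual approach is to remove close relatives over a generous distance before estimating Ne from sibships, assuming that this can only raise the result. In a near-census it can do the opposite. Going from 10 to 25 km may cost about two-fifths of the estimate. Loss of neighbouring breeders and shrinking sample size are possible causes, but the evidence is narrow and may not apply to sparse samples or large marker panels.

Let territory size set the distance. Simulate pairs of known kinship to choose a first-degree relatedness threshold, such as 0.45. Remove one animal from each qualifying pair within 12 km, and run COLONY's full-likelihood method under the appropriate mating system. Repeat at shorter and longer distances, recording sample sizes. Equally small random subsamples help reveal whether sample size explains any fall.

Then consult demography. With N territorial adults, whose lifetime numbers of territory-founding offspring have mean k and variance V, Ne = (kN − 1)/(k − 1 + V/k). Without life histories, use the pack count for European wolves, here about 70, and favour the distance that agrees with it.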